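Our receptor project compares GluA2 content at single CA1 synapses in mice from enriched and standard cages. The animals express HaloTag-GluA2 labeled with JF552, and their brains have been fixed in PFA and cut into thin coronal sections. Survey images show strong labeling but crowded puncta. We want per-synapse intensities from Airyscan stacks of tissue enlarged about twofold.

Sections softened by habit may appear to hold too little GluA2, because digestion or hot SDS can free the protein that carries the dye.

1. Photograph landmarks and record fluorescence to provide a baseline.
2. Incubate for 1 hour in PBS with 0.033 mg/ml acryloyl-X, which lets proteins join the gel.
3. Shake on ice for 30 minutes in PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). Keep these amounts, since swelling probably depends on the whole combination.
4. Set the gel in a chamber for 1 hour at 37°C, then trim it.
5. **Transfer directly to pure water for three 1-hour washes.** Unsoftened sections reach only about twofold in this gel, and PBS would separate synapses less well.
6. Assess one section before running the cohort, as behavior in water varies among labs. Look for cracks, remeasure the landmarks and compare summed, background-subtracted signal. Voxels should be about eightfold dimmer from dilution alone.
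7. Secure under a coverslip with silicone grease to prevent drift, then image.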